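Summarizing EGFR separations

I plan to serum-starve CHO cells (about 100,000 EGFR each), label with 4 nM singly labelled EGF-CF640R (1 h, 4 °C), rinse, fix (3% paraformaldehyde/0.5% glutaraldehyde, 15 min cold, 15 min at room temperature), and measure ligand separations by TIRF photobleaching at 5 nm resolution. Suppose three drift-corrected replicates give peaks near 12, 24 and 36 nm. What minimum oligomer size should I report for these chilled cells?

Each EGFR binds one EGF, and each EGF carries one dye, so a dimer supplies only one separation. A distance near 12 nm fits the two ligands of a dimer, while 24 and 36 nm are too long for it. The peaks suggest a repeat of about 12 nm, and spanning three such intervals takes four receptors.

Fixation could conceivably join separate receptors into clusters. However, aldehydes bridge molecules already very close together. Spread over roughly 1,000 to 2,000 µm², 100,000 receptors would lie on the order of 100 nm apart, and chance neighbours would give a smooth background. Explaining the data would require the fixative to build the same ordered spacing in three preparations, which is unlikely. Starting fixation cold and including glutaraldehyde also limits rearrangement.

Geometry offers another alternative, since three ligands at 0, 12 and 36 nm would produce all three distances. That arrangement leaves a 24 nm gap, too wide for plausible direct contact between neighbouring ectodomains and most simply filled by a receptor without a visible ligand. Incomplete occupancy can therefore hide additional receptors, but does not undermine a lower bound.

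The appropriate report is oligomers of at least four receptors, assuming neighbouring sites are no more than about 12 nm apart, in cells labelled with 4 nM EGF at 4 °C and then fixed. Smaller species may coexist, and larger ones are not excluded.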